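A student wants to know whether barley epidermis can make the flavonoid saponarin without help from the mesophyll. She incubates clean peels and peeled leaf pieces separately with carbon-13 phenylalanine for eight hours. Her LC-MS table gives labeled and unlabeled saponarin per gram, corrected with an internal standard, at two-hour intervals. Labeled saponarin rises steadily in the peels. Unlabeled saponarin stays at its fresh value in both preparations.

Let L be labeled product, U the unlabeled pool, s the rate of labeled synthesis and k the fractional rate of loss. An isolated tissue cannot import from its neighbors, so dL/dt = s − kL. With constant rates, L = (s/k)(1 − exp(−kt)).

A large k therefore keeps L small even in an active tissue. This is the danger with lupin peels, which lose nearly all their alkaloids within hours. Such material must be labeled as a whole leaf through the petiole and peeled at harvest.

The old pool reveals k, because losses affect both forms alike. With little unlabeled synthesis, U(t) = U(0)exp(−kt). Here U(t)/U(0) is about one in both preparations, so k is near zero and the expression reduces to L = st. The steady rise agrees with that.

She can use her incubations as they stand, fitting a line to L against time and reporting the slope with its uncertainty. Her peels make saponarin from supplied phenylalanine, although their rate in an intact plant may differ.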